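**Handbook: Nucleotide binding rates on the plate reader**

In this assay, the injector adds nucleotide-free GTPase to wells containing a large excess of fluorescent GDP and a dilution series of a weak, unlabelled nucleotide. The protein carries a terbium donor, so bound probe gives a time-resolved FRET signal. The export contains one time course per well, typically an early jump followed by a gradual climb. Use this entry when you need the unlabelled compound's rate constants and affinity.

1. Include probe-only wells for every protein batch, and read them as long as the others. Protein that slowly becomes able to bind can mimic competitor release. Endpoint titrations miss it because it eventually binds.

2. Fit those wells to one-step binding first. Excess probe should give a single exponential, so an additional slow rise needs explaining.

3. If that rise appears, add non-binding ⇌ competent protein to the two ligand-binding reactions. Set the starting competent fraction to ka/(ka + kb), where ka is the forward rate and kb the reverse. Leaving conversion out should overstate the competitor's on-rate and may understate its off-rate, although these biases are predicted rather than measured.

4. Fit all wells together, with shared rates and signal linear in bound probe. Probe-only wells constrain conversion, leaving the dilution series to constrain the competitor.

5. Calculate Kd = koff/kon once a single parameter set describes every well. If the competitor equilibrates before the first reading, do not report individual rates, because the reader has not resolved them.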